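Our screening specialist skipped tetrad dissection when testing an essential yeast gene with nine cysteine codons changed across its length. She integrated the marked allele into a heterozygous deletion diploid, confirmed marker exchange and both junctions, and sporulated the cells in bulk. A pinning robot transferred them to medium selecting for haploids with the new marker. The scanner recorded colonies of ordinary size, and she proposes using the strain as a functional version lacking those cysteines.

The robot saw only survivors, and they came from a diploid that still contained a wild-type gene. That copy could have restored cysteines through recombination or repair while leaving marker and junctions correct. If the full allele is lethal, bulk selection hides the dead spores and displays whatever escaped. No dependable rate is known for these losses, so the strain itself must be read.

She should purify haploids from several independent transformants, amplify the whole gene from genomic DNA, and sequence all nine positions. Mixed peaks would suggest a retained wild-type copy. She should also dissect some tetrads, looking for four viable spores and 2:2 marker segregation. If marked spores die, she should sequence the parent's integrated allele, which may be complete.

Cysteines that return are untested, and returning does not prove them necessary. If they keep returning, she should introduce the complete allele with its native promoter on a centromeric plasmid, recover deletion haploids carrying it, and verify it again. Their proper comparison is the wild-type gene on the same vector.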